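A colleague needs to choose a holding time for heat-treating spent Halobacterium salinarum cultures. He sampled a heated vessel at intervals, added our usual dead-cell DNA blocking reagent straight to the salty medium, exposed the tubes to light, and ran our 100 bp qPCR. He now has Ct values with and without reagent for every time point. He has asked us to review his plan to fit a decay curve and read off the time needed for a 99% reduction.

These Ct differences arise when propidium monoazide (PMA) enters damaged cells and, under light, modifies their DNA so that it cannot be amplified. Any dead-cell DNA it misses is counted as surviving. Here it will miss plenty, because salt weakens the dye, the S-layer appears to impede entry, and a short target is easily left untouched. His curve would level off above 1% even after complete killing, suggesting a resistant population and an excessive holding time.

He should repeat the sampling with both S-layer disruption and a longer target. That combination delays dead-cell amplification by more than 10 cycles. Dropping EDTA cuts this to around 6, and keeping the short target cuts it to around 3.

1. Pellet each sample and gently take it up in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. With sucrose present, live cells withstand this salinity, but go no lower.
2. Add 5 µl of 0.5 M EDTA prepared in that buffer. After 10 minutes, look for spheres in an unheated control, adding more EDTA if rods remain. Heated cells are round already.
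3. Divide in half and bring one half to 50 µM PMA. Keep both dark for 10 minutes, shaking occasionally.
4. Illuminate both for 40 minutes in a 24-well plate, gently shaken on ice, 0.5 cm from 470 nm LEDs in a foil-lined box.
5. Vortex 5 µl with 45 µl water for one minute. Use 1 µl per 10 µl reaction, targeting about 580 bp.
6. Subtract untreated from treated Ct to get ΔCt, then fit the fractions 2^−(ΔCt − live ΔCt) against time.

Live cells should show almost no shift, and cells held at 70°C for 10 minutes at least 10 cycles. Known mixtures should confirm accuracy near 99% killed. The procedure rests on one strain and measures only membrane integrity, so he should verify the holding time by plating aliquots taken before the buffer change.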